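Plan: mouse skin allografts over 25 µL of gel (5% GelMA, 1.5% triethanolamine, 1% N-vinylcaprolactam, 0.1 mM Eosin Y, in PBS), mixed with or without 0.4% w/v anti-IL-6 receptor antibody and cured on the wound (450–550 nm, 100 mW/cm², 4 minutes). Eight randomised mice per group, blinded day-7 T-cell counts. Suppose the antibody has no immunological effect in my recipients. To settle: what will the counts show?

Picture what an antibody molecule meets during your four-minute cure. It sits among excited eosin and growing radical chains, and it may bind some dye, become oxidised or occasionally be tethered to the network. Could that leave the loaded gel different enough to change T-cell entry?

You have 4 mg/mL antibody against 50 mg/mL GelMA, so you are adding only 8% more protein. As a radical scavenger, the antibody competes with roughly 100 mM triethanolamine and 70 mM vinylcaprolactam while being present at only about 27 µM. With that generous light dose, a small shift in stiffness is possible, but a failed or substantially looser network is unlikely.

Now follow a recipient T cell. It spends the first few days being primed in a draining node, then reaches the graft through newly connected vessels. In both groups, it finds the same alloantigen, the same light-exposed bed and a soft gelatin layer being degraded. Changing its arrival would take a substantial difference in gel persistence or revascularisation, which a slight mechanical shift is unlikely to produce. At day 7, it should be actively infiltrating in either case.

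If the antibody has no immunological effect, you should see substantial, similar T-cell counts in both groups, differing only by ordinary variation between mice. Your antibody-free gel is a suitable comparator.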